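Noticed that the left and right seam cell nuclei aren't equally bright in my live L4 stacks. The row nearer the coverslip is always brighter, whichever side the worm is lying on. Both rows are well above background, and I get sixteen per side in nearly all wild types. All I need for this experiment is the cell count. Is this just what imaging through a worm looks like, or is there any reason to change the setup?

Yes, that's just what imaging through a worm looks like, and there's no reason to change the setup. Light going to and from the far row crosses the whole body, including the gut and gonad, and is scattered and blurred along the way. The fact that the brighter row follows the coverslip, whichever side the animal lies on, shows that the difference is optical. With both rows well above background and the expected sixteen per side in nearly all wild types, your counts are working.

Just keep running the stack a few slices past the far row, and adjust the display contrast for each side as you count. Score from the slices or a separate projection of each half, since left and right nuclei can overlap in a full projection. If a mutant or treatment makes the marker much fainter, check that low counts aren't concentrated on the far side, and score only the near row in all groups if they are. Otherwise, carry on counting both.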